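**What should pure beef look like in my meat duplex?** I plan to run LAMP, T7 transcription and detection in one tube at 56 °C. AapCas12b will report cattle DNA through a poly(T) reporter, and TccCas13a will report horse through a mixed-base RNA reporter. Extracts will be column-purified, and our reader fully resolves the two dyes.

**Best answer:** Optical bleed-through is the usual concern, but your reader resolves the dyes.

Look instead at the two enzymes sharing a pool of substrates. A colour identifies a target only while each enzyme leaves the other's substrate alone. Beef activates AapCas12b, and if that also cuts the horse reporter, you'll see both colours and call honest mince adulterated.

Activated AapCas12b can indeed cut mixed-base RNA, although it spares poly(U). Your pair has also been used without reported interference, so test it. Run the complete mixture with abundant cattle target alone, and compare the RNA channel with a no-target tube. A blank by itself won't reveal this, because Cas12b stays inactive there.

If the channel stays at baseline, keep your design. If it lights, reserve TccCas13a for an internal control and detect horse with HheCas13a and a poly(U) reporter. HheCas13a doesn't always work in one pot, so screen primers and guides and confirm a usable signal before switching.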